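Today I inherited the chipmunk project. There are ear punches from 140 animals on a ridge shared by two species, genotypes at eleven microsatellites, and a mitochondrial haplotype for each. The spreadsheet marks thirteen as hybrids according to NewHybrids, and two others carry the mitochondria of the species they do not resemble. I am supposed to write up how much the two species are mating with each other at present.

What would this spreadsheet look like if they never mated? Possibly just the same. Allele lengths recur by mutation, and a panel this small can make about a tenth of pure animals appear admixed. The mitochondria could reflect ancient exchange.

That error rate is only a rough guide from one species pair, so I need ours. I'll get pure references from beside the ridge and far away, simulate parentals and crosses, and apply the original settings. The share of parentals miscalled, times 140, is the count that thirteen must convincingly beat.

I'll also try Structure with two clusters, remove the references, and rerun subsets. Labels that shift between reruns lose my trust, while disagreement between programs leaves an animal undecided.

The leftover tissue can go for genome-wide SNPs, to see whether the thirteen really have intermediate ancestry. I can then calculate D = (ABBA − BABA)/(ABBA + BABA), ordering distant A, ridge A, ridge B and an outgroup, with a block jackknife. Current local gene flow predicts positive D. For now, I can claim nothing about incomplete isolation.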